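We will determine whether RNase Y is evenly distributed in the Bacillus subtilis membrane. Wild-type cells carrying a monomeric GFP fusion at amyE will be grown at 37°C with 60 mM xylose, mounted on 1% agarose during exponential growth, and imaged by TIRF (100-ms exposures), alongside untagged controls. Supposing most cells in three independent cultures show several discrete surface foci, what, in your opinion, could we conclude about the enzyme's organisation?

Let's follow a cell from flask to microscope. While growing, it makes its own RNase Y plus the fusion, so total enzyme is probably above normal. Could that excess create the foci? We would need the native protein to sit below a clustering threshold that the extra copy pushes it across. We have one chromosomal copy added to an already well-expressed gene, so a rough expectation is an increase of a few fold at most. That could readily alter the number or brightness of foci, but creating them from an otherwise even distribution is less likely. RNase Y already associates with itself and with partner proteins, and monomeric GFP adds little stickiness.

Next, our cell leaves an aerated culture for a pad beneath glass. It cools unless the stage is warmed, and it starts consuming the local oxygen. If it waits long enough among many neighbours, its membrane potential can fall and membrane proteins can redistribute. That needs a crowded or neglected slide, so with sparse cells on warm, medium-based pads, imaged within minutes, we should still be seeing something close to the growing state.

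Finally, the laser illuminates its lower surface for 100 ms. An evenly spread, mobile protein would give a fairly smooth strip, with some flickering speckle. Distinct spots that persist over successive frames and exceed single-GFP brightness are hard to explain that way, and our untagged cells cover autofluorescence.

We could reasonably conclude that tagged RNase Y is unevenly distributed under these conditions, concentrating in discrete membrane foci, and that this probably reflects the enzyme's own tendency to assemble. We couldn't infer the assemblies' true size, composition or catalytic activity. Before quoting their number or brightness as native values, we would want lower induction or a fusion at the native locus.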